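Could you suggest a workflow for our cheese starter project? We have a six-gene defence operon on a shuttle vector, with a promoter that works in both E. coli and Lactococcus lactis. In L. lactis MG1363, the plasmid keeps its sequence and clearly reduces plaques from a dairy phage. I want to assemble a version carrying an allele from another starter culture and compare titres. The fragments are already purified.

Electroporate the desalted assembly directly into MG1363, since you know it maintains the working system. Accept the lower colony yield. The customary stop in an E. coli cloning strain could select defective operons if expression harms those cells, and your new allele would take the blame for the lost protection.

Sequence several complete plasmids before titring. Host intolerance is only a possibility for your operon, so include a reassembled original as a control. Should both constructs return with varied inactivating mutations, reconsider the recipient before screening further colonies.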